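An analyst would reasonably expect saline-washed plankton to yield only internal selenium. Yet selenite stays stuck to their surfaces and enters the extract, exaggerating the amount inside. The general difficulty is that recovering something with cells does not show that it ever entered them.

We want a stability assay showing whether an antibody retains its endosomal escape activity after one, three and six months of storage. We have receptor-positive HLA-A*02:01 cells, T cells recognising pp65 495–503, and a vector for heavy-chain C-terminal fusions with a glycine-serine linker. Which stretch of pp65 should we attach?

This assay also takes a cell-associated signal as proof of entry, so anything acting from outside will raise it falsely.

| Plankton | Stability assay |
|---|---|
| Internal selenium | Epitope routed through the cytosol |
| Adsorbed selenite | Fusion loaded onto surface MHC-I |
| Inflated internal content | Spoiled antibody appearing active |

The analyst can improve the wash, but we must choose the right ending. A fusion stopping at anchor residue 503 loads MHC-I without entering cells. Attach 480–516 instead, which supplies 15 native residues before the epitope and 13 after. The tail prevents direct loading, and must be at least seven residues long, ideally 13–16, to be processed. Qualify fresh material at 0.2–1 µM: cells exposed for 18 hours at 37 °C should activate T cells, while those exposed for 3 hours at 4 °C should not.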